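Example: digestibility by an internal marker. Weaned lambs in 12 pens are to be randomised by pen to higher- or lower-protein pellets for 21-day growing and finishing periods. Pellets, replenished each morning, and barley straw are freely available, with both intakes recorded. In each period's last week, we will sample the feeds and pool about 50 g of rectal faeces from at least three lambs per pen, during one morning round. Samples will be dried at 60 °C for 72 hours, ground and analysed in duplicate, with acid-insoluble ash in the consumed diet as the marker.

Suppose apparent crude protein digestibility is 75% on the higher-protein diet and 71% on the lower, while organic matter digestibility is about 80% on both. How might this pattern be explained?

The word "apparent" matters here, because faecal crude protein includes microbial matter, secretions and shed gut cells as well as undigested feed. That metabolic loss depends mainly on how much dry matter is eaten and fermented, so it takes a larger share of protein intake on a lower-protein diet. As a rough illustration, assume a loss of 30 g per kg of dry matter eaten and a true digestibility of 93%. Diets containing 17% and 14% protein would then give apparent digestibilities of about 75% and 72%, close to your pattern.

One morning's faeces might misrepresent the daily marker concentration. However, both groups are sampled in the same round, and continuous access to feed should dampen the fluctuation. A marker error also scales the estimated undigested fractions of protein and organic matter together. Turning 25% undigested protein into 29% requires a 16% difference between treatments, which would also move organic matter digestibility from 80% to about 77%. You do not see that, so sampling time might shift the absolute values somewhat but is a poor explanation for the gap.

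Different straw consumption could matter too, since straw is much richer in acid-insoluble ash than pellets are. You record both intakes and calculate the marker in the consumed diet, which accounts for this, and any substantial remaining error would again show in organic matter.

The likeliest explanation is that the higher protein intake dilutes a fairly constant metabolic faecal loss, while overall digestion is similar on both diets. A more digestible protein supplement could contribute, but no difference in true protein digestibility is needed. The equal organic matter values suggest that the lower-protein diet supplied enough nitrogen to sustain digestion. The higher apparent digestibility does not itself show better protein retention, since extra absorbed nitrogen may leave in the urine.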